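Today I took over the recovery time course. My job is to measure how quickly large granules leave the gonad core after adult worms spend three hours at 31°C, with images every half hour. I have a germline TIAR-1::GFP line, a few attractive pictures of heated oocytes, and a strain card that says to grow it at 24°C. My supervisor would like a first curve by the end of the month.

I cannot time the loss of granules that never form. Following that card would leave very few animals with large core granules, and the oocyte pictures offer no assurance, since oocytes respond even after warm growth. So my worms will hatch and mature at 20°C, and I will get an endogenously tagged line if this one goes dim. Before collecting the series, I want about nine in ten cores positive immediately after heating. The basis for this precaution is still slim, so my pilot will include siblings grown as the card directs.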